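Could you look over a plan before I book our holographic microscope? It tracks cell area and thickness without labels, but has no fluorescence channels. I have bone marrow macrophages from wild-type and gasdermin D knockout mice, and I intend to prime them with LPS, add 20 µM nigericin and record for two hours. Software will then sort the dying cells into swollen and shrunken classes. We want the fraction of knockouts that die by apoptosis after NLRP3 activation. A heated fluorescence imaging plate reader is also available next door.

Change the trigger to 5 mM ATP before you book. Nigericin can leave these knockouts swollen even while caspase-3 and caspase-8 are strongly cleaved, probably because the ionophore upsets their osmotic balance. Your software would measure that swelling accurately and could still give you the opposite of the right answer.

1. Seed matched plates for both instruments. Include both genotypes, an NLRP3-inhibited group that will receive ATP, and wells for detergent permeabilization.
2. Prime for three hours with 100 ng/mL LPS.
3. Two hours before stimulation, give both plates a fluorogenic caspase-3/7 (DEVD) substrate and 0.1 µg/mL propidium iodide (PI).
4. Take baselines, add ATP, and image at once and every few minutes. Run some wells past two hours to catch secondary necrosis.
5. On the microscope, distinguish shrinkage with fragmentation from swelling. Ignore passing blebs, and use the inhibited group to see what ATP does without NLRP3.
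6. On the reader, track individual cells and calculate PI onset minus DEVD onset. Let the wild-type spread define simultaneous. You need this timing because pyroptotic cells also become DEVD-positive.
7. Divide positive counts by the count in a detergent well of matching genotype and density. Expect DEVD to lead by roughly an hour in knockouts and to rise with PI in wild type. Slow substrate entry can shorten the apparent lead.
8. Compare the instruments by condition, since they see different cells. Shrinkage and fragmentation with a clear DEVD lead indicate apoptosis, even if lysis follows. Swelling with simultaneous signals indicates primary lysis. Report disagreements as ambiguous.

The evidence for this trigger effect is limited, and labs differ in what they see. Run both triggers on your first day, and blot for cleaved caspase-3 and caspase-8 to check whether the software's classes match the biochemistry.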